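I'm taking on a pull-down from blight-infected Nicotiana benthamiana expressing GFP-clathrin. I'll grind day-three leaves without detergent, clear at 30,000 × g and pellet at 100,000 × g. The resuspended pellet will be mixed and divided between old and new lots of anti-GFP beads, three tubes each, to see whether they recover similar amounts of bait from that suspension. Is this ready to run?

A fraction gets thrown out before I measure, which matters whenever the remainder is supposed to represent the original. Selecting proteoglycans by their sugar chains, for example, undercounts pieces that have none. In these leaves, most co-purifying effector comes from the slower pellet, probably on larger compartments, so discarding it could hide an association.

I may well lose those compartments here too. But my question is only how two bead lots compare on one suspension. The loss happens before I divide it, so every tube gets the same input, and the faster pellet does contain the bait I'm measuring. Missing effector can't create a difference between lots.

I'll run it as written, with equal bead volumes and identical incubations and washes, then compare the eluted GFP-clathrin on one unsaturated blot.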